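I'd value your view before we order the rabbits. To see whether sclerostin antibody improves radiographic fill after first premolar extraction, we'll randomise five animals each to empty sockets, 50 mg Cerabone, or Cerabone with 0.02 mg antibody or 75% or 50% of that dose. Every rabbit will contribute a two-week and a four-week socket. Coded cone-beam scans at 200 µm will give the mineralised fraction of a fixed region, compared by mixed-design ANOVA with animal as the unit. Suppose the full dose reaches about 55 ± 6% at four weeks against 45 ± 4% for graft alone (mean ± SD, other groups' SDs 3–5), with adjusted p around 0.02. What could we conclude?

Let's follow what goes into the socket. Cerabone is a scaffold, but it is also radiopaque mineral that 200 µm scans cannot cleanly separate from bone. That inflates any comparison with empty sockets. Our key groups both receive 50 mg, however, and it barely resorbs in four weeks, so its contribution should largely cancel.

Could the antibody solution change granule packing? Even if graft supplied the entire 45%, we would need over a fifth more in the region to reach 55%. That seems unlikely when blood wets every graft, and giving controls the same vehicle volume covers it.

Could unequal scatter create the significance? We have equal group sizes and SDs of 3 to 6, which ANOVA tolerates reasonably well. Using only the two groups' own SDs, we get a standard error of about 3.2 points, so the difference is still about three standard errors.

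We could conclude that the full dose with Cerabone improves four-week radiographic fill over Cerabone alone by about ten percentage points, with considerable uncertainty in the size. Additional mineralised tissue is the likeliest explanation. The 55% includes graft, so quantifying new bone itself would need histology, and the lower doses must stand on their own comparisons.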